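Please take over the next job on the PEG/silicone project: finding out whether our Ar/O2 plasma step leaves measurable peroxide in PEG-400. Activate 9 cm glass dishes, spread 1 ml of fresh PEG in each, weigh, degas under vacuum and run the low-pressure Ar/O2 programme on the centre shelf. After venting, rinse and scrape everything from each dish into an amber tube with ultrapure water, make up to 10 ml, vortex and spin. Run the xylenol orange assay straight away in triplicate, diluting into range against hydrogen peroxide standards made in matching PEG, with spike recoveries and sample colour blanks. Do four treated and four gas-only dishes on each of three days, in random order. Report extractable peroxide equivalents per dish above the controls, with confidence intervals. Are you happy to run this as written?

PEG-400 oxidises slowly in air, so my first question is whether peroxide already in the bottle, or formed during handling, could be credited to the plasma. The gas-only dishes share the PEG, spreading, vacuum, gas exposure and extraction, so that background should subtract out. As I read it, every dish is activated before the PEG goes in, which also covers any contribution from the glass. The discharge may warm the treated films or leave radicals that react on venting, but both are real consequences of the step being tested.

Next I wonder whether the standards behave like the extracts. PEG can alter the iron oxidation that drives the xylenol orange colour, and the extracts contain roughly ten percent PEG before further dilution. Matching PEG in the standards handles that. Treated PEG could additionally contain acids, aldehydes or coloured products absent from the standards, but spike recoveries would expose a changed response, and colour blanks cover background absorbance. Organic hydroperoxides need not give the same signal per mole as hydrogen peroxide, which would matter for an absolute concentration. Reporting equivalents keeps the claim within what the assay measures.

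Could recovery be unequal? Plasma might evaporate a little material or crosslink some into a residue that spins down. However, the entire contents go into a fixed volume and the result is expressed per dish, so neither mass loss nor uneven treatment through the film distorts the calculation. Peroxide trapped in insoluble material falls outside the extractable quantity, and anything pumped away is not left in the PEG. Amber tubes and immediate assay limit changes after extraction, while dilution into range guards against saturation.

I am happy to run this as written. I am fairly confident that the remaining risks are too small to mislead us about whether the step leaves measurable, extractable peroxide, and the confidence interval will show how much could have gone undetected if treated and control dishes look alike.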